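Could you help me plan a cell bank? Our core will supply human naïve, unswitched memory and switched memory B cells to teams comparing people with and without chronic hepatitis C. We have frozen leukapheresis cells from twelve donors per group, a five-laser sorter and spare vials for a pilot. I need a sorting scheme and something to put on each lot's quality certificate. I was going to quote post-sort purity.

Put receptor sequencing on the certificate. Post-sort purity shows that cells meet your gates, but memory cells with a naïve surface profile pass too. If their share differs with disease, your users could mistake it for altered cell function.

Findings on this are inconsistent. Naïve gates drawn on CITE-seq measurements can be nearly a third memory, whereas fluorescence sorts from healthy adults seem largely unmutated. Nobody has explained the gap, so test your own lots as follows.

1. Sort with CD19, IgD, IgM, CD27 and CD38. Bank the mixed, memory-rich IgD− CD27− cells separately, and label every fraction with its markers.
2. Sequence receptors from each donor's fractions. Naïve lots should express IgM/IgD and be essentially unmutated. Isotype alone misses unswitched memory.
3. Count mutations per sequence. A couple do not establish memory identity, while ten or so are much more suggestive. Remember that plasmablasts contribute disproportionately to bulk RNA reads.
4. If the fractions are clean, keep the standard sort. Otherwise, plot CD20 against CD24, then CD21 against CD24, within each gate, drawing polygons around the dense population.
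5. Keep CD20-low/mid, CD24-low/mid, CD21-mid naïve cells. Keep CD24+, CD20-low/mid, CD21-high switched memory cells and CD24+ unswitched memory cells.
6. Pilot the yield in both groups and sequence again. These gates have only been evaluated computationally. Expect modest gains, with most memory contaminants remaining in the naïve gate, and expect to lose many cells, including CD21-low populations your users may want.
7. Compare contamination between groups even after tightening, since its link with disease can persist. Supply each donor's estimate, and tell users to run sensitivity analyses or confirm findings in single cells if the groups differ.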